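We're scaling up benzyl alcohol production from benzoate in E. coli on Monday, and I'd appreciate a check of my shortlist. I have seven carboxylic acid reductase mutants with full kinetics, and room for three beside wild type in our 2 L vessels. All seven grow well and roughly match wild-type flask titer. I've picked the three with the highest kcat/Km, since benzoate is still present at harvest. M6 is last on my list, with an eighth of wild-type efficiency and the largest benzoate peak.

Give M6 a vessel, provided it is still slowest when you compute v = kcat × S/(Km + S) over realistic benzoate levels. Fill the others with your highest flask producer and a mutant in the largest activity gap left.

Your current picks all bet on speed. At higher flux, benzaldehyde may outrun its removal, hurting cells and returning to benzoate, so residual acid doesn't prove you need faster catalysis. M6 already sustains flask titer and might escape that burden. This is far from established, so compare growth, benzoate and product over time, and repeat the winner.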